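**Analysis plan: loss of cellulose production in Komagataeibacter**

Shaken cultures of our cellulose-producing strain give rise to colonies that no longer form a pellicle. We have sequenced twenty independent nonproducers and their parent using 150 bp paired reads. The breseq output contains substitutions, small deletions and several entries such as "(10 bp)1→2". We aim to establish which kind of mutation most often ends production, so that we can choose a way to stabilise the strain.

A ranking taken straight from the output could blame small indels for losses caused by insertion sequences. These elements are active in cellulose-producing bacteria, and many duplicate a short target on entry. Because short reads cannot cross a whole element, breseq may report only the duplicated bases, with no mobile-element label.

Before ranking, we will extract all short one-to-two-copy calls. Those whose lengths match the targets of resident elements, or recur at unrelated sites, will be scored as probable kilobase-scale insertions, whether or not they appear to preserve the reading frame.

We will then review clipped reads and mates. A call will remain an insertion if its flanks connect to opposite element ends. It will return to the small-indel class if reads contain both adjacent copies and both unique flanks.

Length is a clue of unknown reliability, so cellulose synthase sites and representatives of each length will also undergo flanking PCR beside the parent, with extension sufficient for several kilobases. Enlarged products will be sequenced from both ends. The final ranking will count each event once and show confirmed and inferred insertions separately.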